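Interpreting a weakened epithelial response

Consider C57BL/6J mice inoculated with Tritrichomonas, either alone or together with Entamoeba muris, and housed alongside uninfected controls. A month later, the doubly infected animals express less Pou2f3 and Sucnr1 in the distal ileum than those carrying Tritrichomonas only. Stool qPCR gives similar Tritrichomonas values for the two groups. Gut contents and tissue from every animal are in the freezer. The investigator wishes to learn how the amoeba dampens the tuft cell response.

The first task is to measure Tritrichomonas in the cecum. Stool may reflect shedding and underrepresent mucus-associated protists, so it can stay constant while cecal burden falls. Ileal tuft transcripts follow the cecal value. Other substitutes also disappoint: qPCR of ileal contents is erratic, and cecal succinate can remain high when the response has weakened.

About 150 mg of cecal contents is bead-beaten, heated at 95°C for five minutes and beaten again. The extracted DNA is assayed by ribosomal DNA qPCR against purified amplicon diluted from 10⁷ copies downward. Each animal's transcript levels are then plotted against its cecal and fecal copies separately, and expression is fitted against cecal burden, group and sex.

If co-infected animals lie lower along a shared line, the weaker response is described as associated with lower cecal burden. A gap between groups at comparable burdens suggests an additional mechanism. The supporting evidence is correlational and limited to one mouse strain, so the relationship should be checked in each new cohort, and active suppression remains possible.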